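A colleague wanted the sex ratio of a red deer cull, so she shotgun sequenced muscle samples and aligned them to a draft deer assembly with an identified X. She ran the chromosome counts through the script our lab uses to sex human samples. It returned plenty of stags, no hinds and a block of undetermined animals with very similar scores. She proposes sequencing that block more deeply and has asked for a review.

The undetermined animals are probably hinds. An imperfect reference may depress the X-to-autosome coverage ratio, Rx, leaving females below the human cutoff of 0.80 at any depth. Plot every animal's Rx, confirm two modes, and locate them using k-means with k = 2. The upper cluster, at roughly twice the lower, is XX. Place two cutoffs in the gap, calling hinds when Rx − 1.96 × SE exceeds the higher and stags when Rx + 1.96 × SE falls below the lower. Check these against deer of known sex before ordering more sequencing.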